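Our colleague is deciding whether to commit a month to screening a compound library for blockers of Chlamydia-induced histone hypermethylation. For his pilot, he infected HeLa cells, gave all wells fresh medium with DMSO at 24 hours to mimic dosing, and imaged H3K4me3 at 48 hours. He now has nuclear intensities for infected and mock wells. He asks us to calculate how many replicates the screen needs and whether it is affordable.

The replicate estimate should wait, because it depends on the gap between infected and mock cells, and this pilot probably narrowed that gap. Refeeding midway through infection partly lowers the mark, and he has no unfed wells to reveal it. At constant noise, required replicates scale with the inverse square of the effect, so even a modest loss could make a workable screen look too expensive.

He should repeat the pilot with three infected groups and matching mocks: untouched, refed, and given DMSO in their existing medium. For the last, he should premix solvent with about 100 µL of the well's contents and return it. After masking inclusions, he should tabulate nuclear intensities and the percentage beyond twice each mock mean.

Untouched versus refed measures the lost signal. Untouched versus DMSO tests whether direct addition preserves it, which is expected but unconfirmed. If it does, he should dose the library that way and budget from that group's gap and well-to-well variation. Hits will also need a bacterial load measurement, since growth inhibitors reduce methylation too.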